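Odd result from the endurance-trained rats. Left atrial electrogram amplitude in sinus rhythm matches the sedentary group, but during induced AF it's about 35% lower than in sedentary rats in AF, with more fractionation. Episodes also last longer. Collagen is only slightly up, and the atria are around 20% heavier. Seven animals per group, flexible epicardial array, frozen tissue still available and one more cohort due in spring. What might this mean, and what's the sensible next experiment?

My best bet is reduced conduction reserve, with enlarged atria conducting adequately in sinus rhythm but failing at high rates. Alternatively, faster or more disorganised AF, perhaps vagally driven, could itself lower amplitude.

- First, compare existing AF beats at matched local cycle lengths and similar wavefronts, analysing by animal. A persisting gap favours a tissue difference.
- In spring, pace from two sites at 150 ms down to loss of 1:1 capture, add extrastimuli, and measure amplitude, velocity and refractoriness. Repeat after atropine and propranolol. Divergence at short intervals that survives blockade supports substrate, while overlapping curves favour AF dynamics.
- Use the frozen tissue for connexin 40 and 43, Nav1.5, myocyte width and collagen distribution, since thin interstitial strands can matter despite little extra collagen.

Mark the array position at harvest so you can match histology to signals.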